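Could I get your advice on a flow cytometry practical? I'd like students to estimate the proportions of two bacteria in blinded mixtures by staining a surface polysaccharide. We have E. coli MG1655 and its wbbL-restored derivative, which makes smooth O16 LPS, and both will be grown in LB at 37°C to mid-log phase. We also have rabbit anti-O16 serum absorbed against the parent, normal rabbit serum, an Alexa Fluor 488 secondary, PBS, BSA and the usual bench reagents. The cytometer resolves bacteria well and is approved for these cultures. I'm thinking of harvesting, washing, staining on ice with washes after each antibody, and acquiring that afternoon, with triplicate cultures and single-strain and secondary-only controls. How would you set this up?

Your strains should give a clear staining contrast. MG1655 lacks O antigen, and absorption against it should remove most antibodies to shared surface structures. Your single-strain controls will reveal residual cross-reactivity or an unstained fraction of the smooth strain. Growth during staining is unlikely to shift the proportions on ice, and same-day acquisition makes fixation unnecessary.

The larger risk is that the events you count will no longer represent the cells you mixed. Smooth and rough cells have different surfaces and may pellet or stick to plastic differently. In particular, the smooth strain may form a looser pellet that is partly lost at each wash. If its recovery were 85% of the parent's per spin, five spins would turn a 50:50 mixture into about 31:69. I can't be sure of the size or direction of this bias, but your triplicates would share it and your single-strain controls would still look perfect.

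Agglutination could mislead you similarly. Anti-O serum can crosslink smooth cells, so a clump either counts as one positive or falls outside your gate. Because this depends on cell density and antibody concentration, it should be manageable.

I would keep your workflow, using PBS with 1% BSA, roughly 10 million cells per mL and thirty minutes per antibody, and rehearse it once before the class. In that rehearsal, titrate the serum and choose the most dilute level that separates the strains cleanly without increasing scatter or pulse width. Also prepare known 10:90, 50:50 and 90:10 mixtures before the first spin, and carry them through every wash, both then and alongside the students' unknowns. Make standards and unknowns from the same OD-matched cultures and handle them identically. If the standards read true, students can report the positive fraction directly; otherwise, they should estimate their unknowns from the standard curve.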